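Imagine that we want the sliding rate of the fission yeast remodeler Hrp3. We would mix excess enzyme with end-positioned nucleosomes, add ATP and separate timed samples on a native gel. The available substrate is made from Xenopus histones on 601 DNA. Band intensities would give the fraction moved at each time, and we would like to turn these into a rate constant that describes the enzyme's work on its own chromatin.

With enzyme in excess, suppose each unmoved nucleosome has a constant chance k of shifting per unit time. The unmoved pool then decays exponentially, and the moved fraction is F(t) = A(1 − exp(−kt)), where A is the plateau.

Nothing in this expression makes k a property of the enzyme alone. It describes an enzyme and a substrate together, so an excellent fit cannot show that the substrate is representative. Budding yeast INO80, for instance, slides long-flank nucleosomes with its own H2A, H2B and H3 about fiftyfold faster than Xenopus ones at 10°C. That effect is not established for Hrp3, so we need to measure the substrate's contribution.

Assemble two small batches on identical DNA, one with Xenopus histones and one with fission yeast histones. Run parallel time courses under matched conditions, each with a no-ATP control. If either plateaus before it can be sampled, cool both or lower ATP in both.

Now calculate R = k(fission yeast)/k(Xenopus). If R lies between about 0.5 and 2, keep the Xenopus substrate for kinetics. Outside that range, use fission yeast histones.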